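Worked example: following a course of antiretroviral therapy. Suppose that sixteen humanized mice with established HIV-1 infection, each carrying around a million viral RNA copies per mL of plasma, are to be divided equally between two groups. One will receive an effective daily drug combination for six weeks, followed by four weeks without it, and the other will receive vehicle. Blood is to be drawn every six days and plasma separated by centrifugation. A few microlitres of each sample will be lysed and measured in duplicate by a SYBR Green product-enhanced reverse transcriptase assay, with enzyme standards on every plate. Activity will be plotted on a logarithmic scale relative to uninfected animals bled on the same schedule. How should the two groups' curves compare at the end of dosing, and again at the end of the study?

I'll start with the enzyme leaving infected cells inside virions. A million RNA copies per mL is about 500 particles per microlitre, so a few microlitres contain a thousand or more, each carrying dozens of reverse transcriptase molecules. Ordinary blood centrifugation leaves these in the plasma while removing infected cells, including the latent reservoir. Lysis releases the enzyme, which copies the supplied RNA template into the cDNA that is amplified.

Could low levels of virus be missed? Certainly, since at a thousand copies per mL I would be sampling only about one particle. Plasma inhibitors and background activity from the mouse may raise the floor further. To obscure the comparison, though, that floor would have to approach the starting load. I would roughly expect one to three logs of working range, which is enough to see suppression and rebound, and the uninfected animals show where the floor lies.

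Drug also travels with the plasma, so I ask whether it could silence the enzyme in the well. Nucleoside analogues need intracellular phosphorylation, and integrase and protease inhibitors do not block this reaction. A non-nucleoside inhibitor could carry over, which would warrant spiking enzyme standard into treated plasma. Even then, it would be diluted, would only deepen a real fall, and would clear after withdrawal.

At the end of dosing, I expect the treated curve to lie at or near the uninfected baseline, well below the vehicle curve, which should stay high with perhaps some drift as human CD4 cells decline. That baseline means virus is below this assay's detection limit, without implying eradication. Because proviruses persist, activity should return within roughly one to three weeks of stopping, and by the end of the study the treated group should be back at or near the vehicle group's level.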